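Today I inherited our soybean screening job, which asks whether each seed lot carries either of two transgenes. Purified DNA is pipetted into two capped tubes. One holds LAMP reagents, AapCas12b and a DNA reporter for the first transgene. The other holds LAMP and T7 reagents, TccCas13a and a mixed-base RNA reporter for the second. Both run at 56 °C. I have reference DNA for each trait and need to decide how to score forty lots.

The main job is to score each tube against its own positive and no-target controls. I'll subtract the matching background, set each assay's threshold from known negative seed DNA, and call the two transgenes independently.

These enzyme names did make me pause. When they share a reaction, activated AapCas12b can cut the mixed-base RNA reporter, so its target can appear in both channels. Findings vary between labs, and anyone combining them should check by adding only the Cas12b target and watching the RNA channel.

Here, though, the DNA is divided before it meets either enzyme, and the tubes stay capped. AapCas12b never touches the RNA reporter. There is no reason to replace TccCas13a, order poly(U) or add a reporter screen.

I'll run the lots as designed, with extraction blanks and our usual check that the DNA amplifies. Provided the controls behave, a lot that lights both tubes will be reported as containing both transgenes, and a lot that lights one will be reported for that trait.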